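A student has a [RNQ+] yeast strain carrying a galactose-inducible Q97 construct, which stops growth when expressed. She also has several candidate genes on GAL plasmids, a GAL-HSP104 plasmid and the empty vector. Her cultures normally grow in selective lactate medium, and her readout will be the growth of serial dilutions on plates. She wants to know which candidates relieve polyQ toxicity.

**1. Most people would spot the lactate cultures straight onto galactose and ignore stray colonies. Why can that miss suppressors?**

Both genes switch on together. Strongly expressed Q97 aggregates in nearly all expressing cells within about six hours, leaving a suppressor little time. Even Hsp104 may give only scattered colonies. An overnight galactose preculture can turn these into uniform growth while inactive candidates still fail, probably because Rnq1 seeds are gradually lost and protected cells multiply.

**2. How should she run and score the test?**

She should make all transformants freshly from one [RNQ+] stock, since long-propagated suppressor strains can lose seeds. Independent transformants, including both controls, grow in selective lactate at 30°C with matched histories. Part of each culture goes into selective 2% galactose overnight while the rest keeps growing in lactate. She then equalizes densities and spots tenfold dilutions of both sets on selective galactose and glucose.

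Hits come mainly from the preinduced set and show reproducible, even growth beyond the identically treated vector. That set's glucose spots need not match, because polyQ kills cells during preculture. On the direct plates, she counts isolated colonies. Those recurring with a candidate but not with vector support suppression.

**3. What checks does she need?**

The evidence for this approach is limited and qualitative, so she should pilot both routes, adjusting induction time until Hsp104 grows evenly and vector stays inhibited. She should avoid prolonged passaging, which can raise soluble Rnq1 even in controls.

Preinduction can enrich unrelated escapers, so hits need retransformation and confirmation that polyQ is still expressed. She should compare Rnq1 in supernatant and pellet, then express each hit without polyQ and compare soluble Rnq1 with vector after one and seven days. Candidate-dependent seed loss counts as suppression, but does not demonstrate protection of cells that keep the prion.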